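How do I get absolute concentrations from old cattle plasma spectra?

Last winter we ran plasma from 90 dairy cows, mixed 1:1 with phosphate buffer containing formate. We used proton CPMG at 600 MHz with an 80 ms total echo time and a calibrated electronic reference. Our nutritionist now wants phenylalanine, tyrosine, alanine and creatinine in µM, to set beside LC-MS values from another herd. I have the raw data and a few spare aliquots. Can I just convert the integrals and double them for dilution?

Best answer: Multiply each concentration by a factor calculated from that peak's excess linewidth. CPMG suppresses the signal of protein-bound metabolites, so your doubled values could be up to about 30% low, and phenylalanine a third low. That could pass for a difference between herds. Fortunately, binding in fast exchange widens a peak in step with its loss.

1. Calculate visible concentrations as you proposed. Keep the electronic reference, since TSP binds albumin.
2. In every spectrum, fit the full width at half maximum, in Hz, of one resolved line per metabolite. Deconvolve multiplets and look over the fits.
3. Fit formate too. It does not bind protein, so it reports on shimming.
4. Measure the same lines in well-shimmed, protein-free standards with your buffer, temperature and apodization. You can run these now.
5. Subtract the standard's formate width from the sample's to get the shim term.
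6. Calculate Broadening = sample metabolite width − shim term − standard metabolite width.
7. Calculate Total = Visible × (0.567 × Broadening + 0.9984) for each metabolite in each cow.

Suppose a phenylalanine line is 1.90 Hz wide in plasma and 1.00 Hz in the standard, with a shim term of 0.20 Hz. The broadening is 0.70 Hz, so 40 µM becomes 56 µM. Clearly negative broadening points to a bad fit or reference.

The coefficients come from one spectrometer at your field and echo time, so check them by extracting your spare aliquots with methanol. Look for agreement within roughly 10%. Do not add a T₂ correction, which would count the loss twice, and remember that incomplete T₁ recovery remains uncorrected.

This will not rescue vanished peaks, slowly exchanging binders or badly overlapped lines, and it may undercorrect branched-chain amino acids. Give your nutritionist the values as linewidth-corrected estimates of total concentration.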